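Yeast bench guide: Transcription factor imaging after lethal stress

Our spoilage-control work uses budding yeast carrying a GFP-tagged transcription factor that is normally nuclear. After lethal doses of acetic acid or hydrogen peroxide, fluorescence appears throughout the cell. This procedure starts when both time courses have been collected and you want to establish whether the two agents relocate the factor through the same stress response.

1. Tag a similarly sized soluble nuclear protein with GFP, ideally an independently regulated paralog. Histones can stay behind in damaged nuclei.

2. Image both strains under each agent at matching times before lysis, because identical-looking shifts can be selective with acid and nonspecific with peroxide, or the reverse.

3. Compare each protein's background-subtracted cytoplasmic share of total fluorescence with untreated replicates to identify real shifts.

4. Report selectivity against that comparator only where your factor moves alone. Where both move, the shift cannot support a shared, factor-specific response.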